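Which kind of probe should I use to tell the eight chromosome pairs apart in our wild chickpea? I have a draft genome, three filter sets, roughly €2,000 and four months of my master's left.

I'd start with short, directly labelled oligos against tandem repeats, which cost a few hundred euros and tolerate imperfect spreads.

Run your raw reads through RepeatExplorer2/TAREAN, since draft assemblies collapse satellites. Order four to six candidates plus 5S and 45S rDNA, and try about 10 pmol of each per slide. Together with size and arm ratio, these may separate all eight pairs. If DAPI takes one filter, use two dyes and reprobe the same spreads.

If pairs remain ambiguous by week six, add a single-copy oligo pool for just those chromosomes, with 1,000 to 1,500 oligos per band. A full two-colour barcode is better if you must match chromosomes to scaffolds, but could swallow most of your budget.

Get a pool quote and start germinating now, nicking the hard seed coats first.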